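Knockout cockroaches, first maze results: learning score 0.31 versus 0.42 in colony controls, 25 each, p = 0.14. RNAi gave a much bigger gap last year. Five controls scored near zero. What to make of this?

The result is inconclusive, and my best bet is a modest deficit that this run was too small to resolve. Assuming a t test, your numbers imply a standard deviation near 0.26 and a 95% interval for the deficit of roughly -0.04 to 0.26. If last year's gap falls within that, the experiments may not disagree at all, especially as striking first results tend to shrink.

The next possibility is that the controls underperformed. A few scores near zero are expected with that spread, but check whether those five share a test day, cage, sex or recent moult, and watch any videos. Freezing or ignoring the reward points to handling or motivation, so standardise acclimation and deprivation and test early in the dark phase. If they explored and chose at chance, they are probably ordinary non-learners. Keep them in, because dropping them lifts the control mean to about 0.52 purely by selection. Any exclusion rule must apply blind to both groups.

Colony controls also differ from the knockouts in background and rearing, which could hide or create a gap. Wild-type siblings from heterozygous parents fix that. Genotype the controls, including those five, in case carriers have entered the colony. A deletion native to the colony is a long shot, but if the target repeatedly fails while another locus amplifies, check copy number by qPCR in those animals and your breeders, since heterozygotes would sequence as wild type.

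A real difference between knockout and RNAi comes last. The allele may retain function, development may compensate, or the RNAi may have hit something else. Sequencing the mutant transcript is a quick check for exon skipping that restores the reading frame.

For the repeat, first confirm that about 15 controls reach last year's scores. Then test age-matched siblings of one sex, blind and interleaved, with a participation criterion set beforehand. You need about 90 per group for 80% power at this gap, or about 30 if only a gap of 0.2 matters. If the effect stays small, inject target and control dsRNA into both genotypes. A deficit only in wild types suggests compensation, while one in confirmed nulls points to an off-target effect.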